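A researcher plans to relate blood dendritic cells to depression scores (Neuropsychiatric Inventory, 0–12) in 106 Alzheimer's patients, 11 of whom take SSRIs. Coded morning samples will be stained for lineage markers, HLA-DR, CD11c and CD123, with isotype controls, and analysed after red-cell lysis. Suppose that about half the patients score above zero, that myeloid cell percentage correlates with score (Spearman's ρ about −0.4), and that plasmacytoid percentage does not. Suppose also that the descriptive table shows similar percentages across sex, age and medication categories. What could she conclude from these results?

Let's put the SSRIs on the board first, since they could affect dendritic cells and are given to people with depression. We have only 11 users among 106 patients, while about 53 have symptoms. To generate a correlation of −0.4, those few would need strikingly low myeloid percentages, yet the medication categories look similar. We can rerun without them, expecting little change.

Now we follow the tube. Anticoagulant and waiting can alter cell recovery, plastic can retain adherent cells, and lysis and washing lose some more. Antibodies can bind Fc receptors, which the isotypes help assess, and CD123 also labels basophils, which HLA-DR gating excludes. To create our result, these effects would have to track depression score. With coded morning samples handled alike, they are more likely to add noise.

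Finally, we look at the denominator. More neutrophils in depressed patients would lower the myeloid percentage without any loss of dendritic cells. But that should dilute plasmacytoid cells too, so their lack of correlation argues against it, although rarer cells are measured less precisely. Absolute counts would settle this.

She can conclude that, in these Alzheimer's patients, a lower myeloid dendritic cell percentage is moderately associated with more depressive symptoms, with a rough 95% interval for ρ of −0.55 to −0.2. Sex, age and SSRI use are unlikely explanations, and no plasmacytoid association was detected. The results do not establish which way any causation runs, or that the link is specific to Alzheimer's disease.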